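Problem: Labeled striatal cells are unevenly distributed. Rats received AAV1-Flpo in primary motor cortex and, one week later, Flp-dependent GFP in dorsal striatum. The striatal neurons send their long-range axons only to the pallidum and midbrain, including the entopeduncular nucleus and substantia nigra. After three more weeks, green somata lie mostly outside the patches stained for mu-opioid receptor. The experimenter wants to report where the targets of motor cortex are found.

A report that hastily marked these cells as possible retrograde contaminants would invoke a route that does not exist here. AAV1 can travel backward, but only into neurons whose axons reach the virus.

That concern does apply when the injection is in the external globus pallidus, which striatum innervates heavily. There, you compare the labeled cells' distribution with those of anterogradely labeled boutons and FluoroGold-traced neurons. Even in that circuit, AAV1-Flpo at 7 × 10^12 vg/mL appears to label mostly recipients in rats.

Your injection is in cortex, where striatal axons do not go. The ordinary interpretation holds, and no retrograde tracer group is needed. Proceed as follows.

1. Confirm that the Flpo injection stayed in cortex. Virus deposited in the underlying striatum could infect cells directly.
2. Examine tissue given the reporter alone. Labs have had mixed results with transsynaptic AAV1, so check that your labeling depends on Flpo and recurs across animals.
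3. Restrict counting to the territory reached by the reporter. Unlabeled cells beyond it say nothing about cortical input.
4. Outline striosomes from the mu-opioid receptor stain, and pair each with an adjacent matrix region of equal area. Matrix occupies most of the striatum, so raw totals would exaggerate any preference.
5. Count green somata in each pair and calculate matrix/(matrix + striosome). Summarize by rat, since sections from one brain are not independent.
6. Before interpreting a preference, confirm that a constitutive reporter with the same capsid labels striosomes. If it does, a fraction well above one half fits the known tendency of motor cortical axons to favor matrix.
7. Report the cells as putative motor cortical recipients labeled by anterograde transsynaptic spread. Add optogenetic recording if you need to prove input to individual neurons.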